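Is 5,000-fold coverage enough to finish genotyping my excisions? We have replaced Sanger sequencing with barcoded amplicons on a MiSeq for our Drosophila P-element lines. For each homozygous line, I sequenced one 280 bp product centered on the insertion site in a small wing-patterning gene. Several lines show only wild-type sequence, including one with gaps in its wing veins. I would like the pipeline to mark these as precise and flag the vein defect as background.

Your depth is ample, but all those reads describe the same 280 bases. A line with no remaining P sequence can harbor a tiny insertion or deletion 1–2 kb away, where your primers collect nothing.

Expand the panel to overlapping amplicons that span the transcript, the promoter and a minimum of 2 kb per flank, typically around 5 kb altogether. Give barcodes to the parental insertion stock, the background strain and your other alleles too. Check that every interval has coverage, and make sure your filters retain short indels and non-coding variants. Report changes private to an excision line, since calls against the assembly will include strain polymorphisms. Verify each from a new amplification.

Cross the vein line to a deficiency spanning the gene and to an independent allele. If both fail to complement it, the locus is implicated, and a negative panel means you should extend the tiling. Complementation of the deficiency would support your background explanation.

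The evidence for these distant lesions is slim, so treat 2 kb as a starting distance.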